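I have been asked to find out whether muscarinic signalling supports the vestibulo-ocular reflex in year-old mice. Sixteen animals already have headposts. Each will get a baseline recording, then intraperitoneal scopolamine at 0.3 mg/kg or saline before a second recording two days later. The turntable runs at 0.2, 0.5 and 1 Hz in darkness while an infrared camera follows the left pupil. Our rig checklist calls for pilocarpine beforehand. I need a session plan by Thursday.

The checklist needs changing first. Pilocarpine keeps the pupil small enough to track by stimulating muscarinic receptors on the iris sphincter, and I am about to block those receptors. I should expect dilation within minutes, lasting an hour and a half or more. Carbachol or extra pilocarpine would face the same blockade, with more systemic risk.

The dilator is adrenergic, so I can still weaken its pull. Brimonidine, an alpha-2 agonist, reduces noradrenaline release. I will order brimonidine 0.2%/timolol 0.5% (Combigan) and use it alongside pilocarpine. Every mouse gets both in every session, baselines included, or I could never separate the drops' effects from scopolamine's.

I will pilot this in scopolamine-treated mice in darkness. My unvalidated starting schedule is 1–2 μL of brimonidine/timolol on the left eye at injection, then a similar volume of 1–2% pilocarpine five minutes later, wicking away the excess each time. Recording starts about 15 minutes after the second drop and should finish within 90 minutes of injection. I will keep the smallest dose that holds tracking throughout. The advantage over pilocarpine alone rests on reported experience, so I will measure pupils under both regimens myself.

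Absorbed brimonidine can sedate a mouse and lower its gain, and timolol can slow the heart. I will watch alertness and temperature, and compare the combination with pilocarpine alone in saline-injected pilot animals.

Identical drops may still leave different pupil sizes, so I will log diameter in each group and correct the calibration for it. Gain is eye amplitude divided by table amplitude, and controls should fall roughly between 0.5 and 0.9 at a peak velocity of 25°/s. I will compare groups at matching times, since retesting alone can lower gain slightly. Scopolamine itself may roughly halve it, so I will inspect the traces before blaming a low value on tracking.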